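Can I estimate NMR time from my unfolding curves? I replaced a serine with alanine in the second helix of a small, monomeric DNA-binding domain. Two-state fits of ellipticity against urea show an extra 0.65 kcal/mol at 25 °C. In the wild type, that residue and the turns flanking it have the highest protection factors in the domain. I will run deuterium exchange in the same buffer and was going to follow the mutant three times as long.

Curves like yours arise from the summed signal of all the helices, whereas the slowest amides track the last structure to open. The curves can therefore exaggerate a global gain when a mutation firms up a loose helix outside that core. Your mutation lies among the most protected residues, so that concern does not apply.

Go ahead with the standard estimate. Assuming ordinary EX2 exchange, the slowing is exp(ΔΔG/RT) = exp(0.65/0.592), or about threefold. Triple the wild type's core half-life, and follow the mutant for about three of those longer half-lives.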